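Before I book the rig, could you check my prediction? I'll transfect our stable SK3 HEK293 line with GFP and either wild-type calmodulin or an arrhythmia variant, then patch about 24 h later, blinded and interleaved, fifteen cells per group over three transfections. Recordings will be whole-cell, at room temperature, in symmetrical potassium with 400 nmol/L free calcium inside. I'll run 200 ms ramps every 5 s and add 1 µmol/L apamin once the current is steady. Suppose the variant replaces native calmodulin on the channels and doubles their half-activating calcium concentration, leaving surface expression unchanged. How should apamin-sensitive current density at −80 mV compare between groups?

Let's start with where 400 nmol/L sits on the activation curve. We'll take a typical SK3 half-activation of roughly 300 nmol/L and a Hill coefficient near four. Wild type is then about 76% activated, while the variant, shifted to 600 nmol/L, is about 16% activated. If our starting value is nearer 500 nmol/L, we get about 29% and 2.5%. To lose the difference, we would need actual free calcium to be around a micromolar or more, which is unlikely with a properly buffered solution. Using one batch for both groups keeps them at the same concentration.

Now, what else differs between the groups? Both receive GFP and extra calmodulin, surface expression is equal by assumption, and 1 µmol/L apamin is ample for both. Run-down might not cancel, because a variant could be held less firmly during dialysis. But calmodulin is constitutively bound to SK channels, and we are measuring at a steady current just before a fairly quick block. To erase the effect, wild-type cells would have to selectively lose about four-fifths of their current, which would be obvious in ramps taken every 5 s. Extra run-down in the variant would enlarge the difference, but nothing here suggests it, and comparing peak with pre-apamin current would reveal it.

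Series resistance doesn't cancel exactly either, because the larger current suffers the larger voltage error. With 5 nA through 2 MΩ left uncompensated, we lose 10 mV of our 80 mV driving force. That trims the wild-type current by about an eighth, which is small beside a fivefold difference.

So we should expect clearly smaller inward apamin-sensitive current density at −80 mV with the variant, roughly 10–25% of wild type, with both reversing near 0 mV. The steep calcium dependence makes the drop greater than a simple halving, and your design should detect it, so go ahead and book the rig.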